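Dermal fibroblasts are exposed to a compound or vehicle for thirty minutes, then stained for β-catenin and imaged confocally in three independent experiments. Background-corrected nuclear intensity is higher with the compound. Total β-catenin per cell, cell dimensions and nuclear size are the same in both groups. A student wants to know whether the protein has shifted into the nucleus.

Hastily dismissing these brighter nuclei as general accumulation would miss real redistribution. Nuclear intensity follows N ∝ fT/V, where T is total protein, f its nuclear fraction and V nuclear volume.

When T rises, as it can with TGFβ, N can rise without enrichment, so one divides by cytoplasmic intensity. Here T and V are constant, giving N(treated)/N(vehicle) = f(treated)/f(vehicle).

Compare nuclear intensities as usual, paired by experiment, and read the increase as a nuclear shift. Reports linking such staining to transcription are mixed, so check AXIN2 before also claiming Wnt activation.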